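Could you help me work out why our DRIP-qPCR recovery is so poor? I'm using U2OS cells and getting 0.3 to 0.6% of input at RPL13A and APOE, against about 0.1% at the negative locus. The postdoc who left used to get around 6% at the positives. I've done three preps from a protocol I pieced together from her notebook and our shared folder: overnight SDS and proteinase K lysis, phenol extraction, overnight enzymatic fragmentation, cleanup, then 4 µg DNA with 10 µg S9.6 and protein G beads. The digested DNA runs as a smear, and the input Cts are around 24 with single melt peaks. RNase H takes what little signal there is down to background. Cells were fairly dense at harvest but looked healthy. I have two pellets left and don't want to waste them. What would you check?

My best bet is that hybrids are being lost before the IP, and I'd first look for RNase A in your pieced-together protocol or cleanup buffers. At low salt it degrades the RNA in hybrids while leaving your smear and input Cts normal. Omit it. Also keep lysis and digestion at 37°C, spool the DNA, and avoid vortexing or overdrying.

Next is weak capture from tired S9.6, a different lot or poor beads. Your amounts are reasonable. Bind overnight at 4°C in 10 mM sodium phosphate pH 7, 140 mM NaCl and 0.05% Triton X-100, capture for two hours, and elute with SDS and proteinase K at 55°C for 45 minutes. Dense cultures can also give less signal, though I doubt that explains the whole gap. Check that you and the postdoc corrected for input fraction identically, too, since that alone can shift recovery tenfold.

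Keep both pellets frozen for now. Borrow DNA that works in DRIP and run it beside your leftover digest, using both your S9.6 and a proven aliquot. If only your DNA fails, suspect the prep or cells. If only your antibody fails, replace it. If everything fails, replace the beads and buffers. A synthetic RNA:DNA hybrid can substitute for borrowed DNA.

Then test the fix on fresh cells at 70 to 80% confluence, and use a pellet once positives reach several percent.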